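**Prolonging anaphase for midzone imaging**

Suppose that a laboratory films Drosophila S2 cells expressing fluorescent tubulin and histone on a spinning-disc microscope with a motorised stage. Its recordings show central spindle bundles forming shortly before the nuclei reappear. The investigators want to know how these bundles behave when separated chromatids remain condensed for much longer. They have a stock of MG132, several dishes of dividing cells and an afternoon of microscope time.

The drug must be given well before anaphase. Addition at onset, or 1–2 minutes earlier, serves for human U2OS and RPE1 cells, but S2 cells respond so slowly that they would degrade cyclin B and exit. Since onset cannot be forecast far enough ahead, cells are chosen after treatment.

Mark many metaphases in drug-free medium, with no preference for those about to divide. Acquire a baseline round, add MG132 to 20 µM, note the time and leave it in. Image every position about every five minutes for at least an hour. **Retain the cells that begin anaphase about 30–60 minutes after addition.** Earlier cells generally exit, and those still waiting usually stay in metaphase. Allow at least two hours from dosing to capture an hour of arrest.

Verify from complete movies that chromatids remain separated and condensed without nuclear reformation. Measure bundles before any metaphase-like reversion, and compare them with untreated anaphases, because Cdk1 remains active. The window is based on few cells, so check outcome against time since dosing in the first session.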